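Skimming a comparison of fly neurons expressing active and inactivated tetanus toxin, I might take similar branching to mean that neither did anything. But the inactivated form can slightly shift branching too, possibly through leftover activity. Only neurons carrying just the fluorescent label show where branching started. Generally, two treated groups can't locate the untreated state.

Now I have an experiment to design.

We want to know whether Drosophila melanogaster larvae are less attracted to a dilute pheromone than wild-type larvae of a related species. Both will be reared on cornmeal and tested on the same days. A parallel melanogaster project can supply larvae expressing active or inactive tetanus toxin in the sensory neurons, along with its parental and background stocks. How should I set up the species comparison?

The convenient choice is that project's inactive-toxin control. As with the branches, though, I'd be accepting a modified animal as the starting state. Only one species would carry the modification, so any impairment would make melanogaster look less attracted, and I could mistake a transgene's effect for evolution. The branching result only prompts the suspicion, since behaviour needn't suffer by the same mechanism.

For dilute pheromones, it's known that inactive toxin can pull attraction down to between the non-expressing and silenced levels. Indirect toxicity is one unproven explanation. I'll therefore represent melanogaster with background-stock larvae expressing neither toxin, choose the dose from their dose-response curve, and test them beside the other species, with plates as replicates. If the inactive-toxin scores appear in the report, I'll label them by genotype and say that they may understate normal attraction.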